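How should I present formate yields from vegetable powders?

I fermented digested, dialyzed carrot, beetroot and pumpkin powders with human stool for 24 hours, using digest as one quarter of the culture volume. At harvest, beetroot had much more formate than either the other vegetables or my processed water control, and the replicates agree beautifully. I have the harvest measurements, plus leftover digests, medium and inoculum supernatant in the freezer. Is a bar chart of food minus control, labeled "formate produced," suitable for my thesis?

You cannot use that label until you know where each culture started. Acids that were in a food, or were released during digestion, can remain after dialysis. Your beetroot cultures might have begun with plenty of formate, lost some, and still finished highest. A water control would not reveal this, and replicates sharing a digest would all agree.

Fortunately, your freezer lets you estimate the missing values.

1. Assay each leftover digest, including the processed water, along with the medium and inoculum supernatant. Every vegetable needs its own assay.
2. Estimate the initial formate as 0.25 times the digest concentration, plus the medium and inoculum concentrations each multiplied by its own volume fraction. For illustration, a digest containing 16 mM would contribute 4 mM before any fermentation.
3. Compare each vegetable's initial value with the control's. That gap is the amount by which your proposed bar would overstate net production. If it is trivial relative to the differences you are discussing, the bar can stay.
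4. Otherwise, subtract the initial value from each vessel's harvest value, and then subtract the control's mean change.
5. Plot this as "estimated net formate change relative to control." Show the uncertainty, list the initial values, and say that they were reconstructed.

Should the stored digests be unusable, a repeat preparation gives a less reliable estimate. With neither, show harvest concentrations only, explain that production cannot be separated from carryover, and leave out any production ranking. Do not look for a published correction factor, because the evidence is too sparse to supply one.

On your next run, sample every vessel right after adding the stool, spin the samples promptly, and freeze the supernatants. Those direct baselines are better than any reconstruction. Collect at about 5, 10 and 16 hours as well, since microbes can make formate early and use it up before harvest.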